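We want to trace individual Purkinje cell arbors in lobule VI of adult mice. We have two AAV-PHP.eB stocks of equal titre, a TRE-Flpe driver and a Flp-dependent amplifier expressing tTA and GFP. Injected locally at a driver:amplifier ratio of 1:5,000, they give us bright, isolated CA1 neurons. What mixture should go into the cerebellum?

A cell lights up only when leaky Flpe recombines an amplifier, whose tTA then drives more Flpe. Ignition therefore depends nonlinearly on genome copies, and on promoter activity and leakiness, which differ between cell types. It follows that a CA1 ratio need not transfer, and that diluting everything risks losing the labelling. Purkinje cells need roughly 30–300 times more driver, so start at 1:30: 3 µl amplifier, 1 µl tenfold-diluted driver and 1 µl diluent. That figure rests on little evidence, so also try 1:10 and 1:100, changing only the driver.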